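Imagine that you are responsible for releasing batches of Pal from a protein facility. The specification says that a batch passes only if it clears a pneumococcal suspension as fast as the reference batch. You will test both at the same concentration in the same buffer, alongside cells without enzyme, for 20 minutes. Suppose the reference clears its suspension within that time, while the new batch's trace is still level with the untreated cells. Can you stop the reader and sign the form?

Think about when stopping early gets us into trouble. It does so when we want to know whether an enzyme can lyse cells at all. Leave out reductant, and Pal mutants lacking non-catalytic cysteines will sit on pneumococci for an hour or more before clearing them rapidly. At least one kills about as well as wild type by three hours. To catch that, you would keep recording beside enzyme-free cells and report lag and maximal rate separately.

Now look at what our specification asks. The batch has to be as fast as the reference. Even if this one cleared the suspension two hours from now, it would fail, because the delay is itself the defect. No later reading can alter the verdict.

So you do the ordinary thing. Confirm that dose and buffer matched, and compare both traces with the untreated cells. Here the reference worked and the new batch didn't keep pace. Write down that it gave no lysis within 20 minutes at the test dose, switch off the reader, and fail the batch.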